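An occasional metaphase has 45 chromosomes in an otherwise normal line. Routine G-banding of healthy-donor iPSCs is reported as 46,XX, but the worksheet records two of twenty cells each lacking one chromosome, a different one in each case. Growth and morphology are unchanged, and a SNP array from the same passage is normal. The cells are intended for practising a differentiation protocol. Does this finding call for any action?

No action is needed, so go ahead with your differentiation practice. Two cells each missing a different chromosome is typical of random loss during slide making, when a chromosome drifts away from a ruptured metaphase.

Under ISCN conventions, a loss counts as clonal only when the same chromosome is missing from at least three cells. Yours does not meet that threshold, which is why it appears on the worksheet while the report correctly reads 46,XX. The normal SNP array from the same passage supports this, and there is no reason to request extra counts or thaw an earlier vial.

Keep to your usual monitoring, typically every ten passages or so and after editing or single-cell cloning. It would be worth looking again if:

- A later karyotype shows the same chromosome missing from three or more cells.
- Two or more cells share an extra chromosome or structural change, particularly gains involving 1q, 12, 17, 20 or X, which recur in iPSC cultures.
- The line starts growing noticeably faster or surviving passaging unusually well.

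If you have not already done so, freeze a few vials close to this passage so that you have a tested stock to return to. Should your first differentiations disappoint, look at starting density, reagents and timing, as these two spreads give you no reason to blame the line.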